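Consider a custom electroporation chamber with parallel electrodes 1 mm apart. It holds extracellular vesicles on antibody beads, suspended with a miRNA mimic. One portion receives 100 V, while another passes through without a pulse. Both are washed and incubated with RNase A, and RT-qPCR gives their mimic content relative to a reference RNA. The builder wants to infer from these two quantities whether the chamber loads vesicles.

Both portions expose beads to mimic, leaving an adsorbed amount B that outlasts cleanup. Pulsing adds internal cargo L, so their ratio is approximately (L + B)/B = 1 + L/B. When B dominates, real loading reads as almost none.

First shrink B by preincubating the beads with 25 µg/mL poly(A) RNA for 5 minutes before mimic is added. Then seek a larger L by testing 3 kV/cm, which here requires 3,000 V/cm × 0.1 cm = 300 V.

For this untested chamber, verify both predictions: carrier should lower unpulsed readings, and 300 V should beat 100 V.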